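Read a yeast rescue experiment hastily, and you'll announce that extra copies of a normal protein cure the defect. But if the cloned protein has a foreign tail, even a little detection tag, that altered end can be responsible. Nobody knows how, and the untagged protein may do nothing.

Now take the adenosine A2A receptor. Hang a large purification tag on its inner tail, and it binds antagonist normally but needs far more agonist to signal, probably because its G protein is obstructed. In both examples, something added for our convenience changes the very activity we meant to study.

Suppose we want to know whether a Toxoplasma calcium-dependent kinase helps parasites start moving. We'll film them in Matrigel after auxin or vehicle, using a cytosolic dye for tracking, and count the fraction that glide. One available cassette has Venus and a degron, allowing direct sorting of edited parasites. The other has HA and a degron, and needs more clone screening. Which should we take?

Our kinase is in the receptor's position, carrying a passenger that might hinder one job and spare another. And we'd be the hasty yeast geneticist if we called the vehicle sample normal. Should Venus already prevent movement that depends on the kinase, auxin would have nothing left to take away, and we'd declare the kinase irrelevant. We know of this for one kinase, probably through size, while related ones tolerate such tags.

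Take HA. A fluorescent degron can erase your gliding difference even when the protein is destroyed on cue and egress responds. Sort on transient fluorescent Cas9, genotype the clones, and blot for HA after three hours of auxin. And because the yeast tail was short too, film the untagged parent alongside, with and without auxin, in three biological replicates. You want the tagged vehicle value close to the parent's before interpreting depletion.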